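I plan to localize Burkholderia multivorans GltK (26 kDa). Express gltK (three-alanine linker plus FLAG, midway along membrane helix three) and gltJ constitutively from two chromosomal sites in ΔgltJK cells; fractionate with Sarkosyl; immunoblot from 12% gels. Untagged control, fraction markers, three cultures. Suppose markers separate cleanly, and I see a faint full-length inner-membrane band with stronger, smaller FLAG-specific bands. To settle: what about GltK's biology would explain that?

The tempting reading is that GltK is naturally processed or rapidly turned over. If that were wrong, the controls would still pass: markers validate fractionation, and the untagged strain establishes that the bands carry FLAG. Neither tests whether tagged GltK behaves normally.

Working backwards leads to the insertion site. FLAG, DYKDDDDK, has seven charged residues out of eight, and the middle of helix three lies in the bilayer's hydrophobic core. Three alanines cannot shield that charge. The helix will very probably insert or pack incorrectly, impairing assembly with GltJ and exposing the protein to quality-control proteases such as FtsH and HtpX. That readily accounts for fragments outweighing intact protein. Proteolysis after lysis could contribute, but is less likely to dominate and can be checked by lysing cells directly in SDS.

The pattern therefore needs no explanation from native GltK biology. It most likely reflects tag-induced misfolding and degradation. The faint band fits inner-membrane targeting through the remaining helices, but does not demonstrate correct assembly. The tag should be moved to a terminus or a tolerant soluble loop, and the construct shown to complement ΔgltJK alongside gltJ. A mainly full-length inner-membrane band is then expected.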